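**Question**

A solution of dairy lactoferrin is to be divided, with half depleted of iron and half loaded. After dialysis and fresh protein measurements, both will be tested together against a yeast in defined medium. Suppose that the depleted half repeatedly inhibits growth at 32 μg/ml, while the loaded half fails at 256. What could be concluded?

**Model answer**

Two preparations differ in activity, and one measured property is the proposed reason. Such an inference is unsafe when they were manufactured separately, because unmeasured properties change too. Commercial versions of the blood protein alpha-1-antitrypsin, for instance, differ in an inflammation assay, probably because purification leaves a sulfur group free in only some. With lactoferrin, intact protein can be about 16-fold weaker than fragment-rich powder even after iron removal, so an effect of source can be mistaken for one of iron.

Here, however, both halves come from one solution and start with the same fragments. Iron was deliberately varied, and remeasuring protein excludes dilution. The straightforward reading holds: iron loading raises this product's minimum inhibitory concentration more than eightfold, abolishing its activity over the range tested. Report that as the effect of iron loading, whose mechanism is a separate question.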